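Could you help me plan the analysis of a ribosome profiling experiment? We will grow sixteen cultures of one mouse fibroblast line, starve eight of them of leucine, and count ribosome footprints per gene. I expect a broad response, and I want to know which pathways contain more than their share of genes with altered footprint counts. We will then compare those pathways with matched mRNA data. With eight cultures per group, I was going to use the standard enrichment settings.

All your replicates come from one cell line, so they may vary rather little. That matters for gene set enrichment analysis (GSEA). In simulated RNA-seq counts with dispersions of 0.01 or less, GSEA with sample permutation and the default signal-to-noise score calls many sets significant even when changed genes are scattered at random. Ample replication does not prevent it. Cell-line RNA-seq usually has higher dispersions, around 0.02–0.13, and the problem has not been established in real cultures or footprint counts, so let your own data decide.

1. Filter out genes with very few footprints, normalize, and run edgeR's estimateDisp with your two-group design. Take the median of the gene-wise dispersions.

2. If the median is near 0.3, keep sample permutation. If it is lower, as I expect, draw about 100 random gene sets from the genes you retained, with sizes matching your real pathways.

3. Put those sets through exactly the sample-permuting analysis you had planned, using your real starved and fed labels. Count how many reach a false discovery rate (FDR) below 0.05, and repeat with a few fresh draws. This is the step that matters most, because random sets hold only a chance share of responding genes and should hardly ever pass.

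4. If many pass, rank the genes by a signed differential statistic and run GSEAPreranked with the enrichment statistic set to "classic". This unweighted version uses only ranks and permutes genes.

5. If you make that switch, test the leading pathways with camera as well. It allows for correlation within a set, which is likely to give gene permutation false calls of its own among coregulated genes such as those for ribosomal proteins.

If almost no random sets pass, take your standard results into the mRNA comparison. If many pass, take forward the preranked pathways that camera supports.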